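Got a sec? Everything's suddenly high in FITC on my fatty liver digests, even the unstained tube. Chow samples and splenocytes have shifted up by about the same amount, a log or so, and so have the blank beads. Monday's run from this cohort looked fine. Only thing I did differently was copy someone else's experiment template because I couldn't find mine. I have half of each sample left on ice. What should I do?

It's almost certainly the template, which probably brought a higher FITC voltage or gain with it. Blank beads shifting by the same amount puts the problem in the instrument settings or display, so your samples should be fine. Keep them dark and on ice, and troubleshoot with beads.

Open one of Monday's FCS files and look up the detector settings, usually shown in the cytometer settings or under the $PnV keywords in FlowJo. Compare them with today's, then duplicate Monday's experiment or type its values into a new one. Restore every channel, including scatter and threshold, and check that you're looking at the same parameter, such as FITC-A rather than FITC-H. Clear the inherited compensation too.

Now run the blank beads. If they're back where they were on Monday, check a little unstained chow and fatty liver. The fatty digest may still be brighter, which is normal autofluorescence. Run your single-stain controls at the restored settings, recalculate compensation, then filter the remaining samples and acquire them straight away, since liver digests deteriorate on ice.

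If the voltages already match, view both days' files uncompensated on identical axes. If the shift disappears, it was just compensation or scaling, and you can fix today's files in analysis. If the raw bead signal is still high, run cleaning solution and water, run the daily QC beads, and ask the core whether the FITC filter or configuration has changed.

Should that take more than an hour or two, fix the stained cells in 1 to 2% paraformaldehyde for 15 minutes, wash, and refrigerate for tomorrow. Fix the controls the same way, and bear in mind that only a fixable viability dye will remain reliable.

If the voltage was wrong, use the rerun for comparisons with Monday. Today's first files may still give usable percentages with their own gates, provided nothing went off scale. Before you log out, export the corrected template under your own name.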